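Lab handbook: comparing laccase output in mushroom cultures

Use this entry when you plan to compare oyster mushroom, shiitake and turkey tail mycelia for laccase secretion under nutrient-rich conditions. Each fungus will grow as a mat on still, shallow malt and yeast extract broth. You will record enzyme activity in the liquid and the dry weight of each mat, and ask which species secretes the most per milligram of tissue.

Accept samples according to what remains in their broth. The oomycetes *Phytophthora infestans*, *Phytophthora mirabilis* and *Pythium ultimum* consume about half the free amino acids in shallow rye broth by 20% coverage and nearly all by 80%, yet go on growing. Those figures may not hold for mushrooms, so check before calling a growing mat well fed.

1. Fill all dishes from one batch at 3.1 μl per mm², and freeze some uninoculated broth. Equal depth gives equal supply per area, and the frozen portion provides your starting concentration.

2. Inoculate each dish with one plug of a standard size, and include extras. Single colonies are easy to measure, and some dishes may be rejected.

3. Pilot each species with harvests below, at and above 20% coverage, which is 45% of the dish diameter. A different organism and medium need their own calibration.

4. Deproteinize spent and reference broth with sulfosalicylic acid, then measure free amino acids on an analyzer. Set aside untreated liquid for laccase first, since the acid precipitates enzymes. Ninhydrin is a cheaper screen, but it also responds to ammonium and can conceal depletion, so avoid it in ammonium-supplemented broth.

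5. Divide the spent concentration by the reference, and choose times when about half remains in every species. If levels are low or unequal, bring forward the harvest of the more depleted species. Otherwise, your ranking could partly reflect who emptied the broth first.

6. Repeat the assay for every experimental dish. This is the step to protect when time is short, because plug vigor can move a culture off the pilot schedule.

7. Report residual concentrations beside laccase activities. They document depletion, but do not show whether hyphae are starving or what sustains them.

8. Fix the acceptance window before viewing the enzyme data, so that results cannot sway it. There is no validated threshold, so begin with 40–70% remaining and replace any culture that falls short.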